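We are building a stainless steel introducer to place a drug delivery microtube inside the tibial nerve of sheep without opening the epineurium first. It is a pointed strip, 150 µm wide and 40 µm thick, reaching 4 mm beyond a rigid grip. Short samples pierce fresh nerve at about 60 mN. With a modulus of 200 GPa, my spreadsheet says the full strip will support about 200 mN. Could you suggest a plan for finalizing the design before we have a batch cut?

I would stiffen it before ordering. Your 200 mN corresponds to a tip pinned by the tissue, with an effective length factor of K = 0.7. A nerve is a tough, movable cylinder, so the point may skate across it or roll it sideways. You should plan for a fixed base and free tip, K = 2. That cuts the predicted capacity about eightfold, to 25 mN, which is less than half your puncture force.

First, make sure none of your short samples bowed. If some did, your 60 mN reflects the easier entries, and you should remeasure the peak force F with stiffer samples.

Next, require π²EI/(KL)² > F with K = 2, where E is the modulus and L is the exposed length. Your strip bends most easily through its thickness t, so I = wt³/12 for width w. Rearranging gives t = [12F(KL)²/(π²Ew)]^(1/3), or about 54 µm, compared with 27 µm for a pinned tip.

Then measure F at the new thickness, where it will probably be higher, and recalculate. Only after that should you add a margin for force variation and cutting tolerance.

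If the strip becomes too damaging, grip it closer to the point. A 55 µm strip with 2.5 mm exposed supports about 165 mN. A stiffer material or a rib forming a T-section would also help. Evaluate every option with K = 2.

Finally, insert prototypes repeatedly into fresh nerve at your surgical angles, capturing video and force together. A clamped, flat phantom could miss the very motion we are designing for. Successful puncture shows a sharp fall in force, whereas a buckling strip bows without it. See whether any failure loads lie nearest the predictions for K = 0.7, 1 or 2.

Please keep that last step. This advice comes from sparse evidence in excised ganglia, and although I expect your nerve to behave similarly, that needs confirming, particularly near the calculated limit.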